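When two batches of diatoms, equal in number, yield different colony counts after bacteria deliver DNA to them, it is easy to blame the delivery. Yet diatoms grown beforehand with a little rich broth give more colonies under identical handling, possibly because the nutrients alter their physiology.

Similarly, a Bordetella mutant with just one respiratory oxidase fails in a defined broth when taken straight from blood agar, but grows almost normally after a passage on a solid version of that broth. Nobody knows why. In both cases, the previous diet shapes the present result.

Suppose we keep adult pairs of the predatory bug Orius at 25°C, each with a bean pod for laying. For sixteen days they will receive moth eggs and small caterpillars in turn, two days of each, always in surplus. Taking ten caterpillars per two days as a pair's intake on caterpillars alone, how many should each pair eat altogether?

Forty looks right, but it borrows a rate from animals with a different past, and the effects of feeding outlast the meal. The egg days correspond to the earlier growth plates, and the caterpillar days to the test. Bugs living on caterpillars alone are chronically underfed, whereas ours will arrive well nourished, so forty will be too high.

The microbes cannot tell us by how much. Orius can largely wait out a two-day gap, probably on reserves, taking only about a third as many caterpillars even with no other prey available. Expect roughly three per period, or twelve altogether. That is 15% of exclusive feeding, not half, and exposure to anything in the prey probably shrinks with it. The evidence is narrow, so count survivors over several pilot cycles, correcting for losses in predator-free dishes.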